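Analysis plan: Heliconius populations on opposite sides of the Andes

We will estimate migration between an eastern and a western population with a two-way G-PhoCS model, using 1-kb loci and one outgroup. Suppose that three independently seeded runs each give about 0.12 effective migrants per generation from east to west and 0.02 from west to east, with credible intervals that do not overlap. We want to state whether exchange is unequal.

Two-way G-PhoCS estimates for Heliconius become inconsistent between runs, in both size and direction, when effective migrants per generation exceed about 1. The larger value here would be only about an eighth of that, and all three runs would agree. The ordinary interpretation therefore applies, and the extra simulations needed to defend a direction at high migration are unnecessary. We will tabulate both estimates with their credible intervals and report that gene flow is low and runs mainly from east to west.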